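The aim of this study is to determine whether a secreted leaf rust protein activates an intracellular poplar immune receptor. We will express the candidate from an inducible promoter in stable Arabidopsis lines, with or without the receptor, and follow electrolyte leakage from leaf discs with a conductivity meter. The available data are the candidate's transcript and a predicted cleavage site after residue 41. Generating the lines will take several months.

We will clone the entire coding sequence and compare it, in one vector, with versions lacking 20, 25, 30, 35 and 41 residues, each supplied with a start codon. The predicted boundary is unusually distant, and cutting even slightly too far can eliminate recognition. The intact protein cannot serve alone, since some effectors require signal peptide removal.

Each version will be analysed separately against its receptor-free control. Reproducible receptor-dependent leakage from any version will count as evidence of recognition. Inactivity of the shortest protein alone will not exclude the candidate.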